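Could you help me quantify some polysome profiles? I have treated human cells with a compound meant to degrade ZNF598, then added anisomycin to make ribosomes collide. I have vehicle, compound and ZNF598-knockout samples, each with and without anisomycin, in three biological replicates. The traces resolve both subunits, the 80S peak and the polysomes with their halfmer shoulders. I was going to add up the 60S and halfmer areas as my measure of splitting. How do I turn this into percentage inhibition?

Your sum includes halfmers, which anisomycin produces even without ZNF598, so it would understate inhibition. Report them separately. ZNF598 loss suppresses the shift from polysomes into both 60S and 80S, so measure all three as fractions of total ribosomal absorbance. For each, let Δ be the anisomycin value minus the unstressed value, and calculate 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). Average those whose controls separate well beyond replicate noise. Inhibition should leave polysomes higher and both 60S and 80S lower. This score is unvalidated for degraders, so check that the three agree.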